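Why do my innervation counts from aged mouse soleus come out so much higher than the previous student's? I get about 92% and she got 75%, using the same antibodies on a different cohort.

The likeliest reason is that you are scoring differently. Aged endplates are often fragmented and only partly covered, so counting any nerve contact as innervated can give 92% where requiring nearly complete coverage gives 75%. Your figure is plausible for aged soleus, and hers may mean fully innervated.

The quickest test is to score her original images blind, from three or four mice, using your usual rules. If you get about 92%, the difference is scoring. If you get about 75%, it lies in the sampling, preparation or animals. Ask her to score some of yours too, if she's reachable.

Sampling and preparation are the next suspects. Finding endplates through the nerve channel, or skipping faint ones, misses denervated junctions and inflates your count, so select them on bungarotoxin alone. Maximum projections can also make a passing axon look like a contact, so check the individual planes. Her count could be low if thin sections separated terminals from their endplates, or if heavy fixation or poor antibody penetration weakened the nerve signal. Apparent denervation that increases with depth points to penetration. Young adult muscle is a useful check, since it should score above about 95% with either protocol.

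The cohorts may also really differ, particularly if hers was a few months older, because denervation accelerates late in life. Compare age, sex, substrain and access to running wheels, and look at the values for individual mice in case one or two pulled her mean down. If any of her tissue remains, stain it alongside yours.

For the next run, use teased bundles or 30 to 40 µm longitudinal sections, and score about 100 endplates per mouse blind. Write down the categories first, for example full above 80% coverage, denervated below 10% and partial in between, and report all three. If her images and tissue are gone, rescoring your own this way will still show whether partial endplates could account for the gap.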